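When you use an inhibitor to ask whether electrical stimulation clears a protein through autophagy, the stimulation can remove your evidence that the inhibitor is working. In SH-SY5Y cells given 40 nM bafilomycin A1 for six hours, two hours of stimulation through carbon electrodes (120 Hz, 5 V, 0.4 ms pulses) lowers LC3-II to about vehicle level. The usual pilot, confirming that bafilomycin raises LC3-II in unstimulated dishes, misses this. If your protein then falls despite the drug, you could call the loss autophagy-independent without having a working block.

Stimulation probably weakens the block and lets lysosomal degradation resume. Other possibilities are that the drug is washed out or inactivated in stimulated dishes, or that fewer autophagosomes form while the block stays intact. Whichever is right, an unstimulated pilot cannot vouch for stimulated dishes.

Validate the inhibitor under stimulation, in the cells and with the construct you will actually use. Run vehicle and bafilomycin, each with stimulation and with an identically handled sham. Keep the drug present throughout, stimulating during the last two hours of a six-hour exposure. As a precaution against markers building up again, harvest every dish as stimulation ends. Blot for LC3-II rather than relying on p62 or LAMP-1 staining, which can fall only modestly.

Compare the rise in LC3-II over vehicle under stimulation with the rise under sham. If there is no clear rise under sham, fix the drug or assay first. If the rise is clearly smaller under stimulation, the block is unverified. This check detects the problem but does not cure it. After ruling out cell damage, the first thing to try is a different dose, then another way of blocking autophagy. Either may fail too, so put it through the same check.

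Don't assume that the LC3-II drop carries over to neurons, cells overexpressing your protein, other autophagy inhibitors or other stimulation settings, or that it will be as large with the drug kept present. Check first in your own system.

An unstimulated pilot is still right when the experiment involves no stimulation. And if bafilomycin abolishes the protein loss that stimulation causes, the usual reading of lysosomal involvement stands. The concern arises only when loss continues despite the drug.

In that case, let the stimulated dishes decide. If bafilomycin clearly raises LC3-II, and at least as much with stimulation as without, read the continued loss as evidence against autophagy. If the rise shrinks, leave autophagy open until you have a block that holds under stimulation.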